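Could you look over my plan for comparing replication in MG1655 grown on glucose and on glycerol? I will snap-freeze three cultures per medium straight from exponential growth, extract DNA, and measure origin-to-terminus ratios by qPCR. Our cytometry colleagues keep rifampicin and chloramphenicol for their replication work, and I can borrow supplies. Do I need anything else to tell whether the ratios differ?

A hasty verdict that you need antibiotic controls would confuse two assays. When chromosomes are counted after runout, chloramphenicol can read higher than rifampicin. That outcome varies among labs, so your colleagues should compare the drugs on their own cultures. Your cells go directly into the freezer and never undergo runout, leaving no drug effect to test.

Check both primer efficiencies, normalize to DNA with equal origin and terminus copies, and calculate a ratio for each culture. Then compare glucose with glycerol as planned.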